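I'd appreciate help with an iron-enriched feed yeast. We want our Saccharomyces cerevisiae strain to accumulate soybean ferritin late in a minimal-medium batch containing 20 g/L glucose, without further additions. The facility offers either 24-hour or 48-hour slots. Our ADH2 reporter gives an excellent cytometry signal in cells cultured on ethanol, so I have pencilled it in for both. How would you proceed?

A promoter can be powerful in cells cultured on ethanol yet feeble in cells consuming their own ethanol after glucose depletion. For ADH2 in minimal medium, allow for a gap of roughly thirtyfold. Instead, pencil in HXT7 for 24 hours and SSA1 for 48, since both rise across depletion and peak near those respective times.

This ranking has limited support, especially for SSA1. Check it by tracking all three reporters through your actual batch, sampling every four hours around depletion. Favour low early and high late expression, then compare ferritin content and growth with the best two.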